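A leaf that scores low on a calibrated peroxide scale looks free of oxidation, but the scale may be at fault. Its floor is set with the reductant DTT, which in redox-altered leaves can oxidise the sensor instead, probably through stress-induced peroxide. The raised floor pushes the score down.

A blot can mislead in the opposite direction. Long exposure to some inhibitors depletes the kinase AKT, by an unknown route. If total AKT halves, the ratio of phosphorylated to total protein doubles with no gain in phosphorylated protein. Both methods trust a comparator that the biology has moved.

**Exercise**

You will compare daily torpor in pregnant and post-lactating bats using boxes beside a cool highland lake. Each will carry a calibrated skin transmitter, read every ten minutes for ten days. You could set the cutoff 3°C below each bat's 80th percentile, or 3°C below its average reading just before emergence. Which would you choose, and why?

**Solution**

Both rules draw their comparator from the subject, so ask which is more easily dragged along by the response, erasing it. The emergence reading corresponds to the DTT floor and to total AKT. If it were 25°C, the cutoff would be 22°C, and a whole day at 24°C would count as normal. Post-lactating females are especially vulnerable, so their torpor would be understated relative to the other group's.

Choose the percentile. Bats at cool sites can show low skin temperatures for days, emergence included, so a pre-emergence anchor can hide torpor just as the mode can. Pool all ten days for each bat, since a single day may contain no warm spell.

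A blot can be referred to a separate protein, but this percentile, itself physiologically unvalidated, still comes from the affected trace. You must therefore check that it lands among truly warm readings. Treat cutoffs in the twenties as failures, and report those bats' durations as lower bounds.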